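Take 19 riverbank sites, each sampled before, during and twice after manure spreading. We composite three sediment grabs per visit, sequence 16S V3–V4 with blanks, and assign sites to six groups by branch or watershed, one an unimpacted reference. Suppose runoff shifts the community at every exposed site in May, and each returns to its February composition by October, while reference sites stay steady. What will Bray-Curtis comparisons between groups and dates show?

Let's draw each site as a point with a path through four dates. Bray-Curtis measures how much two samples differ in the relative abundances of their taxa, from zero for identical profiles to one for no overlap. On our supposition, every exposed point moves away from its February position in May and comes back by October, while the reference points stay put.

Now, sites on one branch may hold different communities because of grain size, organic matter or flow. Could grouping them hide the pattern? If baseline differences were much larger than the runoff shift, the groups would overlap on an ordination, and a pooled test ignoring site could be weak. With about three sites per group, some overlap is quite likely. But we revisit the same sites, so we can compare each with its own February sample, and stable differences between neighbours cannot erase that change. Even sites moving in different directions each register a positive distance. Patchiness within a site would have to rival the May shift to obscure it, and compositing three grabs reduces that noise, while the reference sites show us roughly how much remains.

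So we expect February-to-May dissimilarities at exposed sites to exceed those at reference sites, and February-to-October dissimilarities to fall back to the background sampling level, which will be above zero. The intermediate visit will show however much recovery has occurred by then. Between groups, exposed-to-reference distances will most likely widen in May and return to their February values by October, although widening depends on the shift being away from the reference composition. The exposed groups need not converge on one another, and any original watershed differences will be present again in October. Keeping site identity in the analysis, we should see a temporary disturbance followed by recovery.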